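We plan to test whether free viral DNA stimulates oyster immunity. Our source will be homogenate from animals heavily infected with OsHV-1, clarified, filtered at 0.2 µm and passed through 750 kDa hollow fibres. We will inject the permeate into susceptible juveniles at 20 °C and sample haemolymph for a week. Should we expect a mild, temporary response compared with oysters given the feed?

Your comparison relies on a much smaller exposure giving a much smaller outcome. That fails whenever the outcome reaches its maximum at low exposure, since even a deep cut can leave enough. Screens for bacterial secretion inhibitors meet this problem: a reporter gene stays fully on despite a partial block, probably because only a strong block triggers the feedback that dims it.

Your filter supplies the partial block, and disease is the signal that stays on. You could end up attributing an ordinary infection to free DNA.

In fact, be prepared for about as many deaths as with the feed. Whatever the pore size suggests, 750 kDa fibres can pass around 5% of this herpesvirus, including infectious particles. From heavily infected tissue, that probably still saturates mortality.

Pick your membrane by testing what passes through it. I would begin at 500 kDa, the loosest cutoff with even limited evidence of nonlethal permeate, but it may pass only traces of viral DNA, in which case you will need to inject DNA extracted from the retentate instead. Compare qPCR copies with SYBR Gold particle counts on 0.02 µm filters. Similar numbers argue against free DNA, although phages stain too. Then run permeate, feed and seawater survival groups, and regard any qPCR-positive permeate as infectious until that assay says otherwise.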